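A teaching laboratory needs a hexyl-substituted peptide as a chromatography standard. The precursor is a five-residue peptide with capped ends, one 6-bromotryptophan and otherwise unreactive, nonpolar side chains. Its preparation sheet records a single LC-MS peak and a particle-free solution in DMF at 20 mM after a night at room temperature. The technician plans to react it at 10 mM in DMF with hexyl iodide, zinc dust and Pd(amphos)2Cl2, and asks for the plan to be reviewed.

Run the reaction in neat anhydrous DMF, as planned.

**Question 1. Why is no solvent change needed?**

Nonpolar pentapeptides give trouble in Negishi couplings when they dissolve poorly in DMF. They then tend to react incompletely and shed bromine, and the remedy is a DMF/DMSO mixture between 3:2 and 3:1. This precursor stays in solution at twice the intended concentration, so that cause is absent. Its length and composition alone do not justify adding DMSO.

**Question 2. How should the technician carry it out?**

Treat the zinc with 2% aqueous HCl, stirring for about four minutes. Wash it promptly with water, ethanol, acetone and dry ether in turn. Give it one hour under vacuum at 100 °C, hold it under argon, and repeat the drying for 30 minutes just before the reaction.

Dissolve the peptide in anhydrous DMF and pass argon through it for 30 minutes. Charge a vial under argon with zinc (4.4 equivalents) and Pd(amphos)2Cl2 (10 mol%). Introduce DMF, then hexyl iodide (four equivalents), then the peptide solution, to reach 10 mM overall. Purge for five minutes and seal the vial. Maintain vigorous stirring at 40 °C for 24–48 hours. Let the mixture cool, spin down the solids and isolate the product by reversed-phase HPLC.

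**Question 3. What would show that it worked?**

The LC-MS trace at 220 nm should show roughly 80–90% hexyl product and under 10% debrominated peptide, found 78 Da below the bromine-79 precursor. Integrate these and any leftover bromide individually, since loss of starting material includes the unwanted reaction. If the result is disappointing, confirm that the zinc and solvent were dry before using more reagent. Finally, record an NMR spectrum, because a standard must be pure and LC-MS can miss co-eluting impurities.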